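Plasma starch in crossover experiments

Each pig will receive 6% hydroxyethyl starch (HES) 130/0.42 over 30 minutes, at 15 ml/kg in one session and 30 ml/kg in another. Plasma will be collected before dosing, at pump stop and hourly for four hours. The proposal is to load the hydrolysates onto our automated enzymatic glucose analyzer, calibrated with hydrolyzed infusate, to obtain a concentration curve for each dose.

1. Assign every sample to a total-glucose assay, including the one at pump stop. The analyzer sees only unsubstituted glucose and can already read about a fifth lower by then, probably because lightly substituted starch is removed during infusion. The gap lasts at least four hours.
2. Isolate the starch from plasma and infusate standards alike. Boil 1 ml with 0.5 ml of 35% KOH, add 12 ml absolute ethanol and chill on ice, then spin at 3000 rpm, allowing 60 minutes per stage.
3. Release its glucose by boiling the pellet for 50 minutes in 5 ml of 2N HCl. Cool, add 5 ml of 2N NaOH, and filter.
4. In a fume hood, boil 0.5 ml with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes. Cool and read at 405 nm. This also counts substituted glucose, which is why it is presumed more accurate.
5. Never align the assays at pump stop, because metabolism is already under way. Report both doses from total glucose.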